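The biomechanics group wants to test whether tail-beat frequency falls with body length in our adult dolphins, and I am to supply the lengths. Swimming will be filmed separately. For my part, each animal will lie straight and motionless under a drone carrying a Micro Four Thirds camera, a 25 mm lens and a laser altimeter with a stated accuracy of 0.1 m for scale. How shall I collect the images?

What I hand over as a length is really an angle multiplied by a distance. With any measurement of that sort, coming nearer makes the angle easier to read, but turns an unchanging uncertainty in distance into a growing fraction of the answer. The best position depends on how large that uncertainty really is.

Here the pixels give the angle and the laser gives the distance. If I fly low to fill the frame, I risk adding noise to the group's predictor. Random error in a predictor flattens a fitted slope, especially over a narrow range such as adult size, so they could conclude that length matters less than it does.

I couldn't get the size of the problem from the manual. Length scatter with such equipment implies that height is probably uncertain by 0.3–0.4 m, three or four times the stated value, once tilt and stray readings off water are counted. For straight animals that would exceed the effects of posture and marking. Lengths taken from 40–50 m have roughly a third to a half of the spread of those from 16 m, and are about as accurate on average.

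I'll therefore begin at 45 m, with the lens calibrated and the heights tilt-corrected and smoothed, and average several independent hovers per dolphin. I'll also confirm that the landmarks show clearly, and fly the same routine over a measured floating board so that I can report the error actually achieved.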